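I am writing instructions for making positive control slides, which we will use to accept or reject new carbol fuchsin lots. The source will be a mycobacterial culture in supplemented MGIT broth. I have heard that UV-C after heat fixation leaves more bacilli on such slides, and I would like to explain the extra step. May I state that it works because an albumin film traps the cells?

Only as the leading explanation, since UV might also attach cells directly. You can say outright that heat-only broth smears give low counts and false negatives, that adding UV-C leaves many more bacilli visible, and that it turns albumin into a film that outlasts staining. Weak controls could make you reject good stain.

Specify UV-C after heat, initially 10 minutes at about 3.5 mW/cm² or at least 4 hours of cabinet irradiation, checked against masked slides. Then write, "The resulting albumin film is thought to hold the bacilli in place."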